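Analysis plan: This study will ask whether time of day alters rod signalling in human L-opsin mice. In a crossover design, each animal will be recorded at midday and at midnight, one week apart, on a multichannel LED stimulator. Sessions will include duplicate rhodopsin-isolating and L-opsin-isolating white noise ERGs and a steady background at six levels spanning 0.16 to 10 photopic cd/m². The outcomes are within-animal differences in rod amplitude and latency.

Rhodopsin-driven impulse responses in these mice can reverse at approximately 2.5 to 10 cd/m², taking an inverted cone form that approaches the L-opsin response in magnitude. Unscreened peak detection could therefore pair unrelated components across sessions and create a false time-of-day effect. As the reversal is not consistently reported elsewhere, the analyst must first check its presence and onset in each session.

All recordings will be cross-correlated with pigment excitation. Each rhodopsin trace will then be labelled rod-like, inverted or indeterminate, using the noise record and signed correlations with two templates: the session's dimmest rod response and the polarity-reversed L-opsin response at that level. Poor agreement between duplicates will be flagged.

Paired rod comparisons will use only levels that are rod-like in both sessions. With the first 6 ms as baseline, both troughs will be measured from baseline, the peak from the first trough, and latencies from zero lag.

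Inverted traces will appear in a separate figure. They will not be flipped, scored as zero or included in the rod curves.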